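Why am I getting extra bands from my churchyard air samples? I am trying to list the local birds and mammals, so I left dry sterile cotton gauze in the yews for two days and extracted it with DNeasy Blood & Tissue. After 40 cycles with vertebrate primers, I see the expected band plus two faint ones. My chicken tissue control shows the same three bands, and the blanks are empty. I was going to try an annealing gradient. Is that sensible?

A hasty diagnosis would blame the collectors and have you discard usable samples. Persistent multiple bands are a known problem when airborne DNA is collected on adhesive plate seals. You used dry cotton with a suitable kit, however, and the same bands appear in a control that never touched a collector. This points to ordinary non-specific priming, so run your gradient. Include the control and a couple of air extracts, choose the highest annealing temperature that keeps a strong, clean target band, and carry on with your existing samples.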